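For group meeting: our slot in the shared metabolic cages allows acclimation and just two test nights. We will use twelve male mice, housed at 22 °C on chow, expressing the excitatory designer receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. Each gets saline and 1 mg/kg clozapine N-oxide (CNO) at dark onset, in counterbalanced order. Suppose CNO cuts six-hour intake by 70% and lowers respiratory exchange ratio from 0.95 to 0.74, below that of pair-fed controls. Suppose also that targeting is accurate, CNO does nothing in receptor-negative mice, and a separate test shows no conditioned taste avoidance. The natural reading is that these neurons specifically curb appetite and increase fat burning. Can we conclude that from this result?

If these neurons curb appetite and increase fat burning, we'd expect less eating and a lower exchange ratio in an otherwise normal mouse. What else would give us those numbers? CNO acting on its own is covered by the receptor-negative mice, and order is counterbalanced. Nausea is less likely without taste avoidance. Eating less lowers the ratio by itself, but we're below the pair-fed animals, so something more seems to be happening.

Does that have to be more fat burning, though? The ratio tells us the share of energy coming from fat, and the amount depends on total expenditure. At 0.74, fat supplies nearly 90%. Say the pair-fed mice sat at 0.80, or about two thirds. If our mice spent a quarter less energy than they did, they'd be burning no more fat at all.

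And a mouse can drop much further than that. At 22 °C, a large part of its energy goes into keeping warm, and this part of the brainstem can suppress thermogenesis and circulation. If activation produced a cold, inactive, torpor-like state, the mouse would barely eat and would run slowly on stored fat. It needn't develop taste avoidance, receptor-negative mice would be unaffected, and pair-fed mice could stay warm and active. So every result we've supposed could still appear.

The two readings do differ in expenditure and body temperature. The cages already record the oxygen and carbon dioxide we need, so separating them shouldn't cost another night.

For now, we could conclude only that activation reduces intake and shifts the fuel mix toward fat. Let's keep the crossover, calculate absolute expenditure and fat oxidation against both saline and pair-fed controls, and implant temperature loggers early enough for recovery before acclimation. The stronger reading becomes credible only if the mice stay warm, maintain expenditure and oxidize more fat per hour.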